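A strong band of the structural protein Gag can be pelleted from cultures that make no recognisable virus-like particles. Aggregates on shed membrane probably sediment too, so a defective mutant passes for competent until someone looks by electron microscopy.

Silicone sheets left in tissue to sample pollutants also soak up fat, which brings its own pollutant load. The extract overstates what the silicone held, and each sheet needs correcting by its own weight gain. In both cases, whatever gets collected is booked under one heading.

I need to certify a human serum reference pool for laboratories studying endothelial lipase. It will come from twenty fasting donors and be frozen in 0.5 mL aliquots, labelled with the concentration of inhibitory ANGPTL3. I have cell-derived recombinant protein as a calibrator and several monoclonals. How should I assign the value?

My label names an activity, while antibodies collect anything bearing their epitopes. Whenever inactive material qualifies, the value comes out high. My equivalent of the membrane debris or fat is full-length monomer, the commonest serum form, which appears not to inhibit. A two-epitope sandwich read against my mostly trimeric calibrator would probably overstate the inhibitor more than twofold.

I can't weigh this passenger as I could the fat, so I'll exclude it. I'll biotinylate one portion of an N-terminal monoclonal for capture and label another for detection, so that only oligomers can bind both. Blue native PAGE will check my calibrator's trimer content. Before assigning a value, I'll fractionate the pool on Superdex 200, alone and with separate spikes. Wild type should enlarge a single early peak, while monomeric L124A should add almost nothing.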